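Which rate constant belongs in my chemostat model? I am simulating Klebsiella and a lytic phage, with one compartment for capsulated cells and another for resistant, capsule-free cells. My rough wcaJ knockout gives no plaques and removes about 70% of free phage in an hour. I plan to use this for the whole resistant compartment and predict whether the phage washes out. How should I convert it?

Use k = −ln(fraction free)/(cell density × time), but first establish what your knockout represents. It may retain long polysaccharide that soaks up phage, while other rough, resistant cells barely bind. Applying its rate to all of them could wrongly predict washout.

Assay at least two different capsule mutants at 10 and 60 minutes against cell-free controls, and compare extracts from equal cell numbers by alcian blue SDS-PAGE. If uptake follows large polymer, model binding and nonbinding resistant cells separately. Findings differ among labs, so verify this before splitting the compartment.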